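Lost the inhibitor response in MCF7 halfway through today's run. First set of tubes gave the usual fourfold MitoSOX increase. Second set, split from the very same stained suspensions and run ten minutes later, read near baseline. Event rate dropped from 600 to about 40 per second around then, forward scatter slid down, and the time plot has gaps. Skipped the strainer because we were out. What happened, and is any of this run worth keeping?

You almost certainly had a partial clog, probably from a clump in the unstrained MCF7. A blockage explains the falling event rate and gaps, and it disturbs how cells cross the laser, which can lower both scatter and fluorescence. The same suspensions responded ten minutes earlier, so your treatment and staining worked.

The first set is worth keeping if its time plots are steady. Plot forward scatter and MitoSOX against time for each file, and keep only stable stretches from before the drop, ideally with several thousand live singlets and a matching vehicle control. Exclude everything after it and record why. Rescaling won't rescue those events, but the second set was a technical repeat, so you still have one biological replicate.

If you have sample left, I'd do the following.

- Remove the tube and run the instrument's unclog or backflush cycle, then its recommended cleaner, commonly 10% bleach for five to ten minutes, followed by water for as long. Rinse well, because residual bleach can affect the dye and cells.
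- Run QC beads and confirm that their rate, brightness and peak width are normal.
- If the beads still look wrong, check the sheath level and purge air from the filter and flow cell, since bubbles cause similar symptoms. If that fails, ask whoever maintains the instrument to check the sample probe.
- Filter the cells and rerun a vehicle and inhibitor pair together. Recovery of scatter and the fold change confirms a fluidics problem. If they've sat much over an hour, treat this as a diagnostic only, because MitoSOX signal drifts.

Next time, dissociate thoroughly and resuspend at about a million cells per mL in calcium-free buffer with 1% BSA and 1 to 2 mM EDTA, then filter just before running. If strainers are still out, a square of 40 µm nylon mesh works well. Keep a time plot open while acquiring so you can stop at the first dip.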